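A histologist would naturally assume that fixing tissue and embedding it in wax extinguishes fluorescent proteins. I read today that plentiful reporters can still be seen once the wax is removed, without antibodies, probably because a small surviving share is bright enough.

Proteomics has a similar surprise. Sections tagged with biotin and then coloured with avidin and Deep Space Black seem spoiled for capturing tagged proteins, yet give near-normal profiles. Hot detergent probably frees the tag. In each case, people abandon something still measurable.

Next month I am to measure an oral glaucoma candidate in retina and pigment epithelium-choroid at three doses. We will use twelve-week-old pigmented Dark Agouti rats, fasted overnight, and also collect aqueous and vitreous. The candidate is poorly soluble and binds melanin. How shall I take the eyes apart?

Again there's a helpful processing step that I'd reflexively exclude, and that reflex tends to underestimate survival. Formalin stands where the embedding and staining stood, with drug as the signal. My workaround, fresh dissection, would leave pigment on the retina and might make an inadequate dose look sufficient.

A diffusible drug differs from an embedded protein, so I need facts about eyes. The little evidence available says brief fixation separates the layers better and leaves pigmented eyes near fresh concentrations, by no established mechanism. Albino posterior tissue can read a third to a half lower.

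I'll therefore sample both fluids in place, enucleate, and fix for 90 minutes at room temperature in 2 mL of 10% neutral buffered formalin before peeling. First I'll check recovery in our strain, comparing whole posterior walls from each pilot animal's fixed and fresh eyes.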